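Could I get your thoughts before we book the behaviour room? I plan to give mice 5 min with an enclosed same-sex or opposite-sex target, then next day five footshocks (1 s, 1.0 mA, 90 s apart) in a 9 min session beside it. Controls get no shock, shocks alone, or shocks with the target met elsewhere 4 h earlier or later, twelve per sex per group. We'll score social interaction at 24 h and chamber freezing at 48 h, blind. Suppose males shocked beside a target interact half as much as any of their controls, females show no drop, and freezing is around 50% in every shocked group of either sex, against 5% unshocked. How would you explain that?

I would first ask whether company during shock changes how much fear is acquired, leaving paired males simply more frightened. Your freezing data argue against that. Every shocked group sits near 50%, ten times baseline and well short of the ceiling, so a difference large enough to halve interaction had room to show. Shocked male controls freeze just as much yet interact normally, and females clearly learned about the chamber.

Could the timing blur paired and unpaired treatments? The five shocks span about six minutes, fitting within the nine-minute session with the target present throughout. The four-hour gap is roughly forty times that span, and neither unpaired order reduces interaction, so the separation is adequate.

I would conclude that males associate the target with shock and later approach it less, while contextual fear develops similarly in both sexes. Females either form that social association less readily or do not express it as reduced interaction, and these measurements cannot separate the two. The sex difference is therefore specific to learned social behaviour, with no sign that shock sensitivity or general fear learning explains it. Go ahead and book the room.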